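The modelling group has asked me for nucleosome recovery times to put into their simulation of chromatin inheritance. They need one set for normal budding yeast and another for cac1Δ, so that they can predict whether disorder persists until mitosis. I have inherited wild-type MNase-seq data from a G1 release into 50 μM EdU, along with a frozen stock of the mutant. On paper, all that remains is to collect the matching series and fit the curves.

I should collect both series afresh using a heavy-to-light isotope shift. The EdU dose that suited wild type can trigger the checkpoint in cac1Δ and badly obstruct replication, so the simulation could treat label stress as a property of CAF-1 loss. That warning rests on a qualitative report, which I can check by following DNA content and checkpoint activation with and without EdU.

I'll make the DNA uniformly heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, which leave its chemistry alone. Alpha factor arrest takes 90 minutes in heavy medium and another 60 in light. After release into light medium at 23°C, I'll fix cells about every five minutes from 33 to 60, plus 80. Then I'll digest with MNase, band the purified DNA in CsCl and sequence the heavy-light and heavy-heavy pools.

The modellers need recovery against DNA age. I'll take the one-sided distance from isolated origins holding half the heavy-light reads and divide by 1.6 kb/min. I can't recover DNA younger than about five minutes, when wild type is nearly restored, so its fastest kinetics must still come from EdU.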